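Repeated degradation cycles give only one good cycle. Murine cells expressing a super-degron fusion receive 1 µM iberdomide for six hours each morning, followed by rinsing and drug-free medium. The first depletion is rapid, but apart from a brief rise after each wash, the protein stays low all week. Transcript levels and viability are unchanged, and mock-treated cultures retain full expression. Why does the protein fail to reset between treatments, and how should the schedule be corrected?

The most likely cause is too much iberdomide. After 100 nM to 1 µM, a super-degron fusion in mouse cells can rise about three hours after washout and fall again by six, even with a second wash. Drug retained in the cells probably keeps degradation going, though that mechanism is unproven. Lower the dose before adding washes: for a responsive fusion, about 10 nM depletes almost as fast, even with wild-type mouse cereblon, and allows lasting recovery.

Slow resynthesis may also contribute. That would give a steady climb, however, rather than a rise that fades. Measure it directly, since a fusion can return much faster than the untagged protein's half-life predicts.

One experiment should distinguish them:

1. Treat previously undosed cells for six hours with 1, 3, 10 or 30 nM or your current 1 µM, then rinse as usual.
2. Measure protein before treatment and at 0, 3, 6, 18, 24 and 48 hours after washout without redosing, alongside identically washed vehicle controls.
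3. Collect medium from the rinsed 1 µM cells at 18 hours and put it on untreated fusion-expressing cells for six hours. Depletion demonstrates carryover, although a negative result does not exclude drug held inside cells.

Lasting recovery at lower doses points to excess drug, while the same slow climb at every effective dose suggests that synthesis is limiting.

To correct the schedule, take the lowest dose that depletes adequately and whose later values hold near or above the three-hour value. I would start with 10 nM for six hours, shortening to two or four if depletion allows. A fast-recovering reporter may regain only about 70% of control by the next day, and your fusion may differ. Redose once protein has plateaued, and verify the peak and trough over three cycles.

If the signal still relapses, try three five-minute washes in warm, serum-containing medium and a fresh plate. If daily cycling is essential and that fails, try pomalidomide in cells expressing Crbn I391V, or move to AID2. If synthesis is limiting, changing degrons will not help and you will need 48 to 72 hours between pulses.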